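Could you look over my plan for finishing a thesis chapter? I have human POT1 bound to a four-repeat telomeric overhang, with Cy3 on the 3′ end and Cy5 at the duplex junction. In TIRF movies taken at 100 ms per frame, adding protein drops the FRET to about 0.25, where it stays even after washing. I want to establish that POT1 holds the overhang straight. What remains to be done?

Order two more Cy5 strands, labeled roughly four and eight base pairs inside the duplex. Your Cy3 could be swinging back to a spot that the junction dye barely senses, and a small relocation can turn faint wobbles into large spikes. Image all three constructs identically, each with and without POT1. Read hundreds of individual traces, since histograms bury short visits, and compare the fraction that spike and how high they reach. Until then, write only that you detected no close approach between those two sites at 100 ms resolution.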